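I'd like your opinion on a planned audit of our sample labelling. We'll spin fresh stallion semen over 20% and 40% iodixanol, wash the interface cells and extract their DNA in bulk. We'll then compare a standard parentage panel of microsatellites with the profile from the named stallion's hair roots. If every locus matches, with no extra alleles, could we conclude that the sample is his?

You are taking one band as your sample, and a band can hide several populations that the separation treats alike. That causes trouble when the conclusion depends on which of them supplied the signal. Your interface will indeed contain dead and DNA-fragmented sperm, since they float on 40% along with intact ones. Anyone wanting healthy cells would have to load at 30% between those layers and collect the 20%/30% boundary.

Your question, though, is whose cells they are. A stallion's damaged sperm carry the same alleles, taken in bulk, as his intact sperm, so no proportion of the two can turn his profile into another horse's. A complete match supports the label with the panel's usual certainty. Keep your two-layer preparation, extract the whole interface, and report the match as you normally would.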